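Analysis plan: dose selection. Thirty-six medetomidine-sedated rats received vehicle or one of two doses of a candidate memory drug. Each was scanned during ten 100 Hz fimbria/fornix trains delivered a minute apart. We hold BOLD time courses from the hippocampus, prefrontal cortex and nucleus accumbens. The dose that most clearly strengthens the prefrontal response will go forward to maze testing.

Sessions will be classified before doses are ranked. In roughly half of such sessions, the first hippocampal response is prolonged, probably by afterdischarges, and prefrontal activation can be weaker even in late trains. A dose could therefore win merely by drawing fewer of these rats.

A blinded analyst will normalize each hippocampal trace to its initial baseline, preserving slow changes, and label the first response brief or prolonged using the gap between recovery-time clusters. That label will apply to every region. If only one pattern appears, we will not split.

Responses will be calculated as 100 × (signal / baseline − 1), against the preceding 12 seconds, and averaged over trains five to ten per rat. We will fit amplitude ~ dose × state, expecting about six rats per cell. If only the prolonged class is large enough, the recommendation will be limited to it.

We will also report state counts and the all-animal ranking, because a drug that alters afterdischarge probability can bias within-state comparisons. The marker is indirect and rests on small groups, so we will seek electrophysiological confirmation.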